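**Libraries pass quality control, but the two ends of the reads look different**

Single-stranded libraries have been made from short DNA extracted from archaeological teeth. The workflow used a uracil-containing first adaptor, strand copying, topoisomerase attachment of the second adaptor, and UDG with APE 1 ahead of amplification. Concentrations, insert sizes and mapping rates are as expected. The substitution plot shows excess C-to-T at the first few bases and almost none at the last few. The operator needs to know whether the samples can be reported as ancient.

**Likely cause**

Suspect the dimer digestion before rejecting the teeth. UDG removes uracil from deaminated sample DNA as well as from the adaptor. Prior copying is no guarantee of protection, because the second adaptor is joined to the original strand and the copy awaits fill-in. The 3′ signal can all but vanish while routine metrics stay normal. Why the 5′ signal persists is unknown.

**Remedy**

The essential change is to rebuild without UDG. Sequencing the existing library more deeply will not restore the signal.

1. Obtain a short, 5′-phosphorylated first adaptor in which a dSpacer, a stable abasic analogue, replaces the uracil near the 5′ end. Specify HPLC purification, as topoisomerase probably turns unphosphorylated contaminants into dimers.
2. Return to the same extract. Set up a library, a series of lower inputs and a blank.
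3. Ligate the adaptor and copy with a uracil-tolerant polymerase such as Taq.
4. Attach the second adaptor and purify.
5. Prepare the PCR mix with a uracil-tolerant polymerase and neither UDG nor APE 1. The dSpacer reportedly works without APE 1, which the blank lets you check.
6. Incubate at 72°C for five minutes to fill the nick, then denature and amplify.
7. Note the input at which dimers appear and stay above it where possible. At very low input, expect more dimers than digestion would leave.

**Confirmation**

Run shallow sequencing and plot substitutions from each end separately. C-to-T should now increase toward both. Do not look for a 3′ G-to-A rise, which is a feature of double-stranded preparations.

**Scope**

The evidence covers little material and a single topoisomerase protocol. Workflows in which the copy carries both adaptors before digestion may keep the signal. Verify that on treated and untreated aliquots of one extract before relying on it.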